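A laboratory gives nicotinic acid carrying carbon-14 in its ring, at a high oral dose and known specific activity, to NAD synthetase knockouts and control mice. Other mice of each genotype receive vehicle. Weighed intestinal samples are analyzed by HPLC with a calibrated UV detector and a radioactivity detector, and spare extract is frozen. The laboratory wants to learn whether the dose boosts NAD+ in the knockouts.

**1. Can the radioactivity in the NAD+ peak settle the question?**

No. Begin by mapping the ring's fate along each route. The Preiss–Handler pathway carries it into NAD+ but depends on synthetase. In a second route, nicotinic acid becomes its riboside, NAR, and BST1 switches the radioactive base for the body's nicotinamide. This yields nonradioactive nicotinamide riboside (NR), which knockouts can convert to NAD+. The pool could thus grow substantially while its counts remain at background.

**2. What should be calculated?**

Obtain total NAD+ from the UV peak, confirming that it is cleanly resolved. After correcting counts for background and detector efficiency, calculate for each animal:

Tracer-derived NAD+ = activity in the peak ÷ specific activity of the dose

Unlabeled NAD+ = total − tracer-derived

Express all three per gram of tissue. Within each genotype, subtract the vehicle average from the dosed average for each quantity and calculate confidence intervals. The difference in total NAD+ decides whether the dose enlarged the pool, so the UV detector supplies the main answer. Radioactive product is not required.

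**3. How can the route be identified, and how firmly?**

Measure labeled and unlabeled NAR, NR and nicotinamide in the spare extract, using a more sensitive assay for amounts if UV is inadequate. A mainly tracer-derived NAD+ gain in controls shows ring retention and verifies the tracer. In knockouts, an unlabeled gain about equal to the total gain favors exchange, provided radioactive NAR and nonradioactive NR also increase. Without those intermediates, diminished NAD+ consumption remains an alternative. Check nicotinamide too, because if it becomes radioactive, exchange can put counts into NAD+ that resemble direct incorporation.

The bypass has little in vivo evidence behind it and may be minor in other organs or at dietary intakes. Establishing BST1's responsibility would require the gain to disappear in mice lacking both enzymes.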